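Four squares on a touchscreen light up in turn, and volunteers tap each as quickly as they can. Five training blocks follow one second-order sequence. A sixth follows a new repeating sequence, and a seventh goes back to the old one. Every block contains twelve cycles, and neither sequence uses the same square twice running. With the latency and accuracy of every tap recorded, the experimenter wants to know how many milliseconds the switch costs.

The right score follows from how each tap comes about. A trained volunteer responds in about B milliseconds, and the switch adds a cost C. The volunteer already knows the rules that both sequences share, and starts shifting predictions within two or three cycles. Latency in transfer cycle k is thus

T(k) = B + C − A(k),

where adaptation A(k) starts near zero and grows. When the old sequence returns, predictions must shift back, giving

R(k) = B + D(k),

where D(k) fades over a similar period. Treating block scores as averages, transfer minus the mean of its neighbours equals

C − mean A − (mean D)/2.

Both extra terms reduce the score, and testing more volunteers removes neither. Recovering C requires transfer trials where A is small and a baseline free of D. This leads to the procedure.

1. Choose the early window beforehand, by default two cycles' worth of taps after the first two, which are unpredictable. Make the late window equally long.
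2. Take individual median correct latencies per cycle, and plot the group curve over blocks five to seven.
3. Estimate C as the early median of block six minus the late median of block five. If rest or warm-up alters B at block starts, use block five's early median.
4. Estimate adaptation as early minus late in block six, less that difference in block five, since B can drift within blocks.
5. Report the decline in block seven as recovery. Omit its first three cycles from any drift correction.
6. Subtract the whole-block cost from C, using comparable baselines, to estimate the dilution.

The timing is inferred from sparse gaze evidence and is unvalidated for latencies. A flat transfer curve implies negligible A and favours the more precise whole-block score. Check split-half reliability before comparing individuals. Finally, C can include general disruption, and A may reflect dropping old predictions without learning new ones.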